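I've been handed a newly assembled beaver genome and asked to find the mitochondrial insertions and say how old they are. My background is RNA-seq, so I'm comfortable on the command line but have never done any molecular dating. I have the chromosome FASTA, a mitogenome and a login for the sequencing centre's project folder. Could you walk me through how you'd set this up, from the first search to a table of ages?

I'd find them with BLAST and date them by which relatives share them.

- Check the project folder for long reads and unplaced scaffolds, and exclude mitochondrial contigs.
- Search with a doubled mitogenome, since it's circular, using `-task blastn -evalue 1e-5`. Remove duplicate hits and merge collinear ones within 2 kb.
- Confirm junctions with spanning reads.
- Align each locus with 2 kb flanks to the other beaver species, kangaroo rat and mouse. Shared insertions predate that split, while clean empty sites suggest later arrival. TimeTree supplies dates.
- Compare each insertion's mitogenome identity across independent beaver assemblies. Assembly may occasionally overwrite one with real mtDNA, making it look much too young. If yours is several points higher, or the only copy, rebuild it from flank-anchored long reads or mark it unverified.
- For corroborated insertions above 500 bp, refine the age against rodent mitogenomes using MAFFT and IQ-TREE.

Tabulate coordinates, length, identity, species sharing and age bounds, counting duplicated insertions once. Avoid dividing divergence by a single rate, because mtDNA evolves much faster than its nuclear copies.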